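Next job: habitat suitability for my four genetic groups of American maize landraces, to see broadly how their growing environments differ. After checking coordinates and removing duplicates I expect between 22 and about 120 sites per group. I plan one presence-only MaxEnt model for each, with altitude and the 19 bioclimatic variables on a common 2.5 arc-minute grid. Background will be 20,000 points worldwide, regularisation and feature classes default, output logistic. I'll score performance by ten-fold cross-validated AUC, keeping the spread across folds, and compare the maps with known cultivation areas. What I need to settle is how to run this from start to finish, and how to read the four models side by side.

A maize plant experiences cold nights, midday heat and soil moisture during one growing season, then waits out the rest of the year as stored seed. Annual climate layers include months it never meets and omit irrigation. This limits physiological interpretation, but is unlikely to erase the contrast between a cool highland field and a humid lowland one, which differ by many degrees throughout growth.

Feature classes could matter because 22 sites cannot support an elaborate response curve. However, the defaults already restrict complexity, using linear, quadratic and hinge features at that size, adding products from 80 records, and regularising small samples more strongly. To alter the answer, feature choice would have to move a group into a different climatic zone. It is much more likely to adjust map margins, since the plant's broad response to temperature and water is captured by simple curves.

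Worldwide background includes tundra and desert where a seedling would soon die, so rejecting those places will raise AUC, particularly for narrowly distributed groups. This makes AUC unsuitable for ranking the four models, but the common background still supports a broad comparison.

The plan can proceed as written. Keep one record per grid cell per group, use the same land mask, background and layers throughout, run the ten folds, and map mean suitability and its spread. Expect high AUCs and noisier folds for the smallest group, which has only two or three test sites per fold. Check the maps against known cultivation, then compare where each group's best areas fall, alongside the altitude, temperature and rainfall at its sites. Treat logistic values as relative suitability within each model, and interpret correlated predictors together. The result should be a sound broad description of where each group is grown, with the least confidence in the smallest group's boundaries.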